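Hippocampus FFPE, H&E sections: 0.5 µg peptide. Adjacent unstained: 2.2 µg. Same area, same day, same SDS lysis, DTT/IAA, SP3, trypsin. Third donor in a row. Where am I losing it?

Most likely by reducing and alkylating with eosin still present, which may hinder digestion, though the mechanism is uncertain. Bind and wash on the beads first, resuspend in 50 mM ammonium bicarbonate, then reduce, alkylate and digest. Try this on a spare pair, keeping every fraction. H&E yield should approach unstained. If it doesn't:

1. Compare lysates on a gel, since dye can distort assays. If H&E is weaker, sonicate and re-extract its pellet in 4% SDS, 300 mM Tris pH 8 at 95 °C for 60 to 90 minutes. If nothing emerges, suspect loss during staining or scraping.
2. If lysates match, check the SP3 supernatant. Protein there calls for binding near pH 8 with 80% ethanol and 10:1 beads to protein.
3. If binding is fine, inject equal digest fractions. Similar signal implicates the assay, while more missed cleavages call for extra washes and trypsin.

Meanwhile, collect from unstained sections, using the adjacent H&E as your map.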